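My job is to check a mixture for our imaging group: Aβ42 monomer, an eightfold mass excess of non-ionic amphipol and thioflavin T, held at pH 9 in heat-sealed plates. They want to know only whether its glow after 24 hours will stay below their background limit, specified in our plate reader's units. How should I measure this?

Evaporation is the obvious overnight worry, but the plates are sealed.

I do notice a probe sharing its target with a possible covering, which can make abundant material seem scarce. Nerve terminals can likewise look emptied of alpha-synuclein, possibly because aggregation hides an antibody's site. Here, fibrils may well form with little signal, perhaps coated by polymer, and look much like the fibril-free oligomers that amphipol traps from detergent. An inhibition claim would therefore need microscopy.

But that error requires converting light into fibril amount, and my colleagues want the light itself. Dim fibrils meet their requirement perfectly well. I'll read triplicate wells at 24 hours, exciting near 440 nm and collecting near 485 nm at their specified gain, and compare the readings directly with their limit.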